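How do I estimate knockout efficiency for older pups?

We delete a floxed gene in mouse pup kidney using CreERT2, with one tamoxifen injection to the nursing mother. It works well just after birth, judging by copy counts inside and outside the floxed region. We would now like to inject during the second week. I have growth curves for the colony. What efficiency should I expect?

Most people would scale the newborn figure by body weight and milk intake, but that can overshoot measured deletion tenfold or more. For kidney Pkd1, think of roughly a quarter of alleles at day 2 and about 1% in week two. The evidence is narrow and the cause unknown, so pilot each induction day at your own locus, across several litters. A reporter may not track your gene.

Your present assay gives percent deletion as 200 × (1 − R/R0) in flox/+ pups, where R is the inside/outside ratio and R0 is the wild-type ratio. However, its noise can span several percentage points, and excised DNA lingering as circles counts as undeleted.

Add a calibrated digital PCR assay across the recombined junction at every induction age. Design it for 1% or less in older pups: load about 100 ng per well and pool wells until you have at least 100 positives. Run day 2 and uninduced controls alongside. If you need substantial deletion, inject on day 1 or 2 and adjust the dose there.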